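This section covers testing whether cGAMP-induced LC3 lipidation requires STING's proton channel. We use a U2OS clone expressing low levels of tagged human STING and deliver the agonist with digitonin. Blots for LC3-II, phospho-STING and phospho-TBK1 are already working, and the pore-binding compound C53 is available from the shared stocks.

The usual shortcut is to put C53 in the stimulation buffer. This arrests STING in puncta short of the Golgi, which could itself abolish lipidation. TBK1 and STING still become phosphorylated, so blots conceal the problem.

1. Fix cGAMP-treated coverslips every 30 minutes from 0 to 120. Stain STING, LC3 and Golgin97. TGN46 is unsuitable because STING activation displaces it.
2. Calculate Golgi STING intensity over total STING intensity per cell. The peak, before LC3 puncta form, sets your addition time. Expect about 30 minutes.
3. Apply 1 µM cGAMP in digitonin buffer for 5–10 minutes, then restore C53-free medium so STING can travel.
4. Add C53 at your chosen time and leave it on. Late addition gives false negatives because existing lipidation persists.
5. Lyse at two hours, including cGAMP-only, C53-only and co-treated wells to distinguish drug and timing effects.
6. Verify Golgi arrival and departure by confocal microscopy. Examine co-treated cells too, as not every lab sees the arrest.

Lost lipidation with intact trafficking supports channel dependence, although the evidence remains pharmacological.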